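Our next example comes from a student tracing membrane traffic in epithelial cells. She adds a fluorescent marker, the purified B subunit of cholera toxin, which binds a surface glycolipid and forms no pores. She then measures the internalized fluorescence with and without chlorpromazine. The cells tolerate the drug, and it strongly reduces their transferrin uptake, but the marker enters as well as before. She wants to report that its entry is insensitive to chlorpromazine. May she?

A hasty verdict of hidden cell damage would throw away a sound result. That worry belongs to pore-forming toxins, where an otherwise tolerated inhibitor can worsen injury and appear to stop working. There, you would measure permeabilization with both agents present and retest with less toxin. But her marker makes no pores, so there is no pore injury for the drug to aggravate. She can compare uptake with vehicle as usual and report chlorpromazine insensitivity. As always, naming the route will take further, unrelated perturbations.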